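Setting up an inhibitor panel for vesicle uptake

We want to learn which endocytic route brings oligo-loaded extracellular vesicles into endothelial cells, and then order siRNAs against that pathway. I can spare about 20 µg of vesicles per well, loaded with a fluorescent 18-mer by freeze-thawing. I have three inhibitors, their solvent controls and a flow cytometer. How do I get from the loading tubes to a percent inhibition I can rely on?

Accepted answer: First protect the signal you hope to inhibit. People usually remove excess oligo by ultracentrifugation, yet at 20 µg even one round may take nearly all the vesicle-associated fluorescence with it. Your percentages would then be ratios of noise.

Dose the cells with the unpurified reaction instead. Pair every inhibitor and solvent condition with a well containing just oligo and buffer at the identical final concentration. For 1 nmol in 250 µL, that is 4 µM. Each drug needs its own pair because it may alter free-oligo uptake too.

After 4 hours, wash the cells, measure them, and calculate:

D = fluorescence with loaded vesicles − fluorescence with oligo alone

Percent inhibition = 100 × (1 − D with inhibitor / D with solvent)

Make sure D with solvent clearly exceeds replicate scatter before running the panel. If unassisted oligo enters readily, you will need a bigger, purified prep with verified recovery. Data on spin losses are sparse, so judge your own cleanup by bead-captured fluorescence on either side of it.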